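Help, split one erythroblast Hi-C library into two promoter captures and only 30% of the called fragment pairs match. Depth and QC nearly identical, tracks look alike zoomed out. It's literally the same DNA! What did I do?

You probably did nothing wrong. An overlap of 30% is common for exact fragment pairs, even between technical replicates. Each capture samples different molecules, and most pairs have so few reads that chance moves them across the calling threshold or shifts the call several fragments away. Exact overlap also depends heavily on the caller, and higher agreement needn't mean better loops.

I'd check it in this order:

1. Measure each call's distance to the nearest call for the same bait in the other capture, and choose a matching tolerance from that distribution. Start at 20 kb, even for a four-cutter library. The gain varies between callers and labs, so compare your exact and tolerant overlap, and overlay smoothed bait profiles to check that unmatched calls sit on shared peaks. That tolerance is too coarse to pinpoint individual enhancers.
2. Plot one capture's scores against the other's. If calls above 5 in CHiCAGO tend to have elevated but subthreshold scores in the other capture, you're seeing threshold noise. The strongest calls should agree best.
3. For the decisive test, pool the deduplicated reads, split them randomly in half and call each half with identical settings. If those also overlap by about 30%, sampling explains it.

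If the random halves agree much better, compare per-bait coverage and duplication for uneven capture or a PCR bottleneck, and confirm that both runs used the same design files and settings.

Otherwise, merge the captures, deduplicate again because they share a library, and call once. Treat that as one biological replicate, and don't keep only the exact intersection, which discards many real contacts. If you need more power, sequence deeper while duplication is low, or add an independent erythroblast prep.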